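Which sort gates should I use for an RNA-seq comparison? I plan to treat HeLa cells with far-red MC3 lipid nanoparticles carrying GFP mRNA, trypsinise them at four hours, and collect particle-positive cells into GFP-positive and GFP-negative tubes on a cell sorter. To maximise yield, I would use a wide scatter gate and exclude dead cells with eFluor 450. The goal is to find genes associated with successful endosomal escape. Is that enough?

Your GFP-negative tube is defined by just the features that damaged cells have at four hours. This treatment produces a low-forward-scatter population with compromised membranes, nearly normal particle signal and practically no GFP. Their translation might be impaired, or they might lose GFP by rupturing during harvest. About half remain eFluor 450-negative, so your wide gate would collect them, and your gene list could describe injury more than escape.

Run a pilot at the intended dose. Overlay treated and untreated scatter, and back-gate your proposed GFP-negative sort population. Compare an eFluor 450 aliquot with one stained using propidium iodide (PI) and Annexin V, which label all of these damaged cells. Use unfixed cells in 100 µL of binding buffer with 5 µg/mL PI and titrated Annexin V for 15–30 minutes, dark and at room temperature. Add 400 µL of buffer and run without washing, choosing an Annexin colour clear of your other signals.

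Report the damaged fraction separately, and fill both sequencing tubes only from PI/Annexin V-negative cells in the main scatter population.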